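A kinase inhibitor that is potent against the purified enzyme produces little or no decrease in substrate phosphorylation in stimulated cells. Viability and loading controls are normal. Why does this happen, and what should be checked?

Most often, the inhibitor isn't occupying enough of the kinase inside the cell. Enzyme assays commonly use micromolar ATP, whereas cells contain 1 to 5 mM, so an ATP-competitive compound can lose 10 to 100 times its potency or more. Poor permeability, efflux and serum binding reduce the available concentration further. Check the ATP concentration behind the published IC50, then run a cellular dose response from about 10 nM to 10 µM with a one-hour pretreatment, keeping the compound present during stimulation. Use fresh stock, look for precipitate, and compare normal with low-serum medium. Better inhibition in low serum points to protein binding.

The next possibility is that another kinase phosphorylates the same site under your stimulus. Include a structurally unrelated inhibitor with established cellular activity in the same experiment. If that works, your compound is the likely problem. If neither works, knock down or knock out the target. Phosphorylation that persists suggests redundancy or the wrong kinase, and calls for combined inhibition or a more specific substrate.

The assay can also conceal real inhibition. With a saturating stimulus, a little residual kinase activity may phosphorylate the substrate fully, so use a dose near the EC50 and sample early, for example at 2, 5 and 15 minutes. If yours is a cAMP-competitive PKA inhibitor, stimulation may also raise cAMP enough to outcompete it, so try three- to fourfold less agonist before ruling out PKA. A site that is already phosphorylated and turns over slowly needs longer pretreatment. Confirm that the antibody is phosphospecific and the signal is in the linear range, and normalize to total substrate. Avoid relying on the kinase's own activation-loop phosphorylation, which can persist or even rise with inhibitor bound.

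If the result remains unclear, measure target engagement with NanoBRET or a cellular thermal shift assay. Binding in lysed but not intact cells suggests poor entry, efflux or ATP competition. No binding in either may mean that the compound recognizes the isolated domain but not the full-length kinase. At that point, switching compounds is usually better than exceeding 10 µM, where off-target effects become common.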